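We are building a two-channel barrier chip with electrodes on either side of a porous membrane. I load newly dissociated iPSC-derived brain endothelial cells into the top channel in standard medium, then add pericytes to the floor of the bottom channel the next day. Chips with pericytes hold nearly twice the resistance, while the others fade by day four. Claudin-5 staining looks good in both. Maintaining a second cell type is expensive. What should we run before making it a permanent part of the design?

First find out whether a day of ROCK inhibitor buys you the same barrier. Your endothelial cells must attach and spread after dissociation, just as on an insert. Unaided, even fresh cells can form a sheet with about half the resistance and a shorter life. Pericytes repair that deficit, which makes them look essential. Junction staining can appear normal throughout.

1. Split one endothelial suspension, add 10 µM Y-27632 to half, and load the chips at equal density.
2. At 24 hours, flush both channels of every chip with drug-free endothelial medium.
3. Add pericytes to half the chips in each set, away from the endothelial surface. Keep medium and flow identical.
4. Read duplicate chips daily for a week, across at least three differentiations. Subtract a cell-free chip's resistance and multiply by the exposed membrane area.

If inhibitor alone matches your cocultures and pericytes add nothing further, you can drop them as far as tightness goes. If they lift an already high, lasting baseline, keep them. Do run all four arms, since the evidence is limited and comes from static filters.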